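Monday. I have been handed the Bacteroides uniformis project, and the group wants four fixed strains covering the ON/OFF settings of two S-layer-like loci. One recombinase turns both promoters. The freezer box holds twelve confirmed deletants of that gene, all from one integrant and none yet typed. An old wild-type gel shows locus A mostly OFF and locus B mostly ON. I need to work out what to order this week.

Counting those twelve tubes as a finished panel would probably mean counting one genotype twelve times. They should mostly have inherited A-OFF/B-ON, as would any further siblings.

I need switching back for a while, so I'll order primers to clone the recombinase, with a promoter, into a replicating shuttle vector. One deletant gets the plasmid. That may flatten the bias, though precedent is slim, so I'll wait for strong PCR bands for both orientations at both loci. Then I'll drop the antibiotic, isolate plasmid-free colonies, and type them for all four settings.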